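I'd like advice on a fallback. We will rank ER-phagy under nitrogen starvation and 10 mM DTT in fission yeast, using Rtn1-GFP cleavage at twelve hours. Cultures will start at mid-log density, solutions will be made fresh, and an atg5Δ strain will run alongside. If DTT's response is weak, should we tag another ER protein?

Oxidized stock would be most people's suspect, but yours will be fresh.

Your assay, though, asks stressed cells to manufacture the evidence, and stress can change that ability independently. Anti-androgens can make cancer cells look as though they are multiplying, probably by speeding their conversion of the dye resazurin.

For you, the conversion is vacuolar proteolysis, which DTT can inhibit. It may consequently finish behind starvation despite capturing more ER. Neither another tag nor atg5Δ would reveal this, as both still rely on cleavage.

Make electron microscopy your fallback. Give fusion-defective fsc1Δ cells each treatment, or none, for twelve hours, then fix with 1% glutaraldehyde and 4% potassium permanganate. Count autophagosomes with membrane cargo, seen as double rings, in over 50 cells per condition. Compare capture as double rings per cell, and report the blots separately as processing.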